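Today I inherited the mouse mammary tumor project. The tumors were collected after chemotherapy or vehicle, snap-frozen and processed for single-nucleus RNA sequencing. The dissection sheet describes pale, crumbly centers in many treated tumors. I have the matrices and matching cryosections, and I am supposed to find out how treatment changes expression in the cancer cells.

Those centers suggest that tissue was dying before collection, which can raise mitochondrial counts in usable nuclei. My habitual 5% filter might therefore remove the very cells that responded to the drug.

I will check block RIN, preferably 7 or above, and handle ambient RNA, doublets and low counts first. Then I will allow mitochondrial UMIs up to about 50% of each profile's total, noting per mouse what 5%, 10% and 20% would remove. After SCTransform with that percentage regressed out, I will cluster, then split any mitochondria-rich group to examine lineage, proliferation and inferred copy number.

Treated tumors might also just prepare badly. To tell, I need cleaved caspase-3 staining on the cryosections and, ideally, spatial data showing a well-defined mitochondria-rich patch. Supported populations stay, while low-complexity clusters without a lineage go. I will run the treatment comparison with and without the retained group.

I am borrowing 50% from sparse human evidence, so I will tighten it if the signal follows isolation quality instead of histology.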